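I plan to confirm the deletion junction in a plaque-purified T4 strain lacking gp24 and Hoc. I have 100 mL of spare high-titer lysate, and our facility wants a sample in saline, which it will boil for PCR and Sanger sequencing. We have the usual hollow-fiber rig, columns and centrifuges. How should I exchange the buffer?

Your rig would put a stripped-down structure under mechanical stress, which is when parts that seem optional in a quiet tube can prove important. This double mutant can lose infectivity during hollow-fiber exchange, perhaps because Hoc reinforces the head. Anyone counting on wild-type numbers of live phage could come up short.

That matters only if the answer depends on infectivity, however, and your sample is going to be boiled. Damaged particles carry the same junction as intact ones, the stock is clonal, and PCR needs very little template. Even a large drop in titer would leave the sequence unchanged.

Run your routine hollow-fiber exchange and send an aliquot of the retained material.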